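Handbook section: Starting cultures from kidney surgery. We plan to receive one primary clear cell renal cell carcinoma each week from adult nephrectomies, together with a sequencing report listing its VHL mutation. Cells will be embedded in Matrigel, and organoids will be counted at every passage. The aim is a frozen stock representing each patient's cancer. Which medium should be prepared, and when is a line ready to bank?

These are adult clear cell tumours, which need fewer supplements than neighbouring kidney does.

1. Leave out R-spondin1 and A83-01 from the first plating. Tumour organoids form without them, while normal kidney organoids grow less when either is missing.
2. Keep EGF at 50 ng/mL, because nearly all these tumours require it.
3. Compare the VHL mutant fraction with the parent tissue's after two or three passages, since this medium is not proven to prevent normal overgrowth.
4. Bank lines that retain the mutation. If it fades, first try restarting from purer tissue.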